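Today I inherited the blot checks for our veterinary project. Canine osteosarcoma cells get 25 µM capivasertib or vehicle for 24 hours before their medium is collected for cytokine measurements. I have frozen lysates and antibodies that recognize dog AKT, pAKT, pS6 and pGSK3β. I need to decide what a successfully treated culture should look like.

Long exposure to an ATP-competitive AKT inhibitor can reduce the amount of AKT protein. I don't know whether dog cells will respond that way, so my rule should permit a drop without demanding one. Requiring steady AKT might throw away good cultures.

I'll check loading with a total protein stain, divide each band by that signal, and pass cultures whose pS6 and pGSK3β fall relative to vehicle. I expect pAKT to climb, but it falls in some settings, so three pilot runs will settle its direction and my limits.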